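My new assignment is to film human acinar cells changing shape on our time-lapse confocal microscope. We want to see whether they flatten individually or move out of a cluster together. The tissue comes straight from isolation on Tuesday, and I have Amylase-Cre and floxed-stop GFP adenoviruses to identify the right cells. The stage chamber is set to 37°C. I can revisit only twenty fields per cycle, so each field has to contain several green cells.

I need Cre made before the amylase promoter switches off. Infecting on the heated stage would spend that window on delivery, whereas refrigeration preserves the acinar state and still allows transduction. So Tuesday's clusters will spend the entire night at 4°C, without serum, with 100 infectious units of each virus per cell. On Wednesday I will wash, plate with serum and warm to 37°C. Dark fields are expected initially, and I will judge labelling five days later. This is not widely validated, so one matched chamber gets warm infection.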